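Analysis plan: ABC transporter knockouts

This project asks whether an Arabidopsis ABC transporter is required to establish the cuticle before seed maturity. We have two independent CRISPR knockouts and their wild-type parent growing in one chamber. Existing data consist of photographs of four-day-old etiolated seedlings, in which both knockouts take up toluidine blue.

The primary outcome will be the fraction of dissected embryos stained. Seedling results will be secondary, because leakage can originate after germination. We will sample fully expanded, undried embryos, fixing the age with a wild-type series and verifying each knockout's stage, since normal dye exclusion only begins around mid torpedo. Uninjured embryos will receive 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 for one minute, followed by five rinses. We will infer an embryonic defect only if knockout embryos stain more than largely unstained parental controls.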